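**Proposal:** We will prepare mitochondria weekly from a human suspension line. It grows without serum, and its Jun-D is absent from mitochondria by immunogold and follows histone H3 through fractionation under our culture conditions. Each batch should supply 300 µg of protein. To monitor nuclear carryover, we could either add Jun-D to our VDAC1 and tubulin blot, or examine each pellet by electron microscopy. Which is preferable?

**Review:** The first option treats a transcription factor as proof of nuclear material. Such reasoning fails when the marker also belongs to the thing being purified. In HepG2 cells, for instance, mitochondria contain Jun-D and c-Jun even when H3 is undetectable, so good fractions appear to fail.

That error requires a mitochondrial pool of the protein, and your line lacks one. You have this from imaging, independently of the blot, and from agreement with a structural nuclear marker under the conditions you will use. Jun-D in your pellet can therefore be read as carryover.

Choose the blot. Weekly microscopy would be slower and would sample only a sliver of each pellet. Load equal protein, include the nuclear fraction as usual, and repeat the clearing spin for batches with a distinct Jun-D band.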